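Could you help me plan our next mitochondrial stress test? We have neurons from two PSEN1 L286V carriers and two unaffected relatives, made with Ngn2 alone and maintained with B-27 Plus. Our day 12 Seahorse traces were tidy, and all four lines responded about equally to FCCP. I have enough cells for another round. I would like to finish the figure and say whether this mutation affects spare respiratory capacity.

The usual next step is to repeat the run unchanged, but that could simply reproduce a false negative. Antioxidant-rich feed probably buffers the stress that separates mutants from controls, and day 12 is early for Ngn2 alone. The medium change below matters most.

1. Induce with doxycycline for five days. If you want faster maturation, co-induce miR-9/9* and miR-124, choosing a construct without Bcl-xL, which could also mask stress.

2. On day 5, remove doxycycline and put all four lines into Neurobasal Plus with 2% B-27 minus antioxidants. Add 1% CultureOne, 1% GlutaMAX, 20 ng/mL each of BDNF and GDNF, 200 µM ascorbic acid, 300 µM dibutyryl-cAMP and 0.5 µg/mL laminin-511 E8. The ascorbate means some antioxidant remains.

3. Designate this your primary condition, and keep matched wells with complete B-27. Replace both media every three days. If controls deteriorate, shorten the withdrawal equally for every line.

4. Run plates on days 12 and 20 in assay medium containing 10 mM glucose, 1 mM pyruvate and 2 mM glutamine. You do not need low glucose. With the microRNAs a deficit may be visible on day 12, but without them allow until day 20.

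5. Inject 1 µM oligomycin, FCCP titrated around 0.5 µM, and finally 0.5 µM rotenone and antimycin A. Subtract the final rate from the last baseline rate for basal respiration, and from the FCCP rate for maximal respiration. Your endpoint is maximal divided by basal.

6. Count nuclei and examine maturation markers to rule out selective death or lagging differentiation. Score the fraction of CellROX-positive neurons as supporting evidence.

Support for this approach is limited and other labs have had mixed results, so use this round to check the effect and its size in your lines. If capacity falls, describe it in the legend as vulnerability under reduced antioxidant support.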